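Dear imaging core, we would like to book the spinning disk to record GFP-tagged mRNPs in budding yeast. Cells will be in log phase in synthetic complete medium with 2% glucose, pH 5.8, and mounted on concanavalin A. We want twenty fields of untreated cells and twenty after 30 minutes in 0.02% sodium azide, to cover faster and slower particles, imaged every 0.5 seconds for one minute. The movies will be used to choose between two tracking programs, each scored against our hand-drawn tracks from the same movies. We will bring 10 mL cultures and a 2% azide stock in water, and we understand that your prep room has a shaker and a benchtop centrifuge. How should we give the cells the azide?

Your stock is a hundred times the final strength, so a 10 mL culture needs 100 µL, giving about 3 mM azide. That adds only one percent water, too little to matter osmotically. At pH 5.8, several percent of the azide is in the uncharged form that crosses membranes, so entry should be quick.

The glucose gives me a moment's pause. Azide blocks respiration, but these cells can keep making ATP by fermentation, so a much lower dose might do little and even yours may slow particles only partly. A much higher dose or longer exposure could push the mRNPs into bright, nearly stationary granules, which would be a poor test of tracking. I expect your treatment to fall between those extremes, perhaps with some granules forming.

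If you were measuring how motion depends on ATP, that partial effect would be a reason to redesign the treatment. However, each program is being scored against hand-drawn tracks from the same movies, so the comparison holds whatever causes the slowing. I see no need to remove glucose or add deoxyglucose.

Twenty one-minute movies will take around half an hour with refocusing, so the last cells will have had roughly twice the exposure of the first. Any drift in speed just broadens your test set. Recovery matters more, because inhibition is reversible, and rinsing the dish with fresh medium could give you a second set of effectively untreated movies.

I would add 100 µL of stock directly to 10 mL of culture in its growth medium, shake for 30 minutes at your growth temperature, and settle the cells onto concanavalin A without centrifuging. The one precaution is to keep 0.02% azide in the medium used for rinsing and imaging. I am confident this will give you a fair comparison of the programs, though less sure how large the slowing will be.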